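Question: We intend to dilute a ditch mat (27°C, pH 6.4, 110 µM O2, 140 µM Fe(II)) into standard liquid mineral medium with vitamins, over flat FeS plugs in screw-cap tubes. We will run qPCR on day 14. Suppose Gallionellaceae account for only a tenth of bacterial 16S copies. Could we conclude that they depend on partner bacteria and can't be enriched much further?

Best answer: That inference assumes the cells were offered suitable conditions, yet nothing in your tubes keeps them where conditions are suitable. When an organism is weighed down by its own waste, it can be carried out of its niche, and the resulting poor growth looks like a biological requirement.

Your Gallionellaceae probably ride their oxides down to the FeS, which has virtually no oxygen at its surface. A minority share is ordinary for that design, so it would be no evidence of dependence, and you might abandon an isolation that could work. The settling account is inferred from the chemistry of sterile tubes, but enrichment does improve when there is an FeS-free shelf to land on.

Make one by setting 0.5–0.8 mL of FeS agarose at a 45° slant on a plain 0.5% agarose base, leaving part of the base uncovered. Add 4 mL of liquid and keep air in the headspace. Replace the standard medium, which enriches less well, with one matching the ditch's Na, K, Mg and Ca. Confirm in blanks that shelf O2 and Fe(II) approach ditch values, then inoculate 10^-4 to 10^-6 dilutions and assay the shelf deposit.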